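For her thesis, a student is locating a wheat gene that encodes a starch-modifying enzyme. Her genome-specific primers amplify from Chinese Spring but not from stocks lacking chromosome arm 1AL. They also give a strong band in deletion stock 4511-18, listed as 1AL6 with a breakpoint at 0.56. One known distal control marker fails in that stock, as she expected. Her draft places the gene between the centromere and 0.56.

**Question 1. Does the band justify her placement?**

It does not. Line 1AL6 retains some markers from the 0.61–1.00 bin despite its shortened chromosome, and PCR detects them wherever they reside. Her control shows only that one distal sequence is gone. For now she should write "1AL, bin unresolved".

**Question 2. Which experiment would locate the gene?**

She should run her primers and several well-spaced distal markers on 1AL1 (0.17) and 1AL3 (0.61), checking that whatever 1AL3 lacks is also lacking in 1AL1. If both lines amplify the gene, it lies proximal to 0.17. If only 1AL3 does, it lies at 0.17–0.61. If neither does, it lies at 0.61–1.00. Linkage data provide a broad cross-check.

**Question 3. Could she define a finer bin from the markers that 1AL6 lacks?**

She could not. Absence supports a distal position, but those markers may be widely scattered. Evidence about this stock is thin, and its rearrangement is unconfirmed. She can test her seed lot by looking for markers present in 1AL6 but absent from 1AL3.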